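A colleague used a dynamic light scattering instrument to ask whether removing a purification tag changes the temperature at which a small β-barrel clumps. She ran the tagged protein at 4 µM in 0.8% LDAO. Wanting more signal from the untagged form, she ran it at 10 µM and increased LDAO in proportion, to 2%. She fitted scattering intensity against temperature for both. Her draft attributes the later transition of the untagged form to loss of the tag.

The draft's conclusion does not yet follow, because the change in concentrations could produce that shift alone. Scaling detergent with protein seems neutral, but the protection from more detergent can exceed the penalty from more protein. This can happen even when most micelles are already empty. It is a property of the sample, so using a different detector does not avoid it.

I would request two sets of ramps on one construct. In the first, keep LDAO at 1% and cover 2 to 10 µM protein. In the second, keep her ratio and go from 2 µM in 0.4% to 16 µM in 3.2%. Check folding and oligomers beforehand, and include a blank for each detergent level. Both sets matter, since the first could show midpoints falling with concentration and wrongly reassure her that she had underestimated the benefit. The second may climb instead. Evidence for that pattern is narrow, so she needs her own slopes.

She should then rerun both constructs with the same absolute concentrations and temperature program.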